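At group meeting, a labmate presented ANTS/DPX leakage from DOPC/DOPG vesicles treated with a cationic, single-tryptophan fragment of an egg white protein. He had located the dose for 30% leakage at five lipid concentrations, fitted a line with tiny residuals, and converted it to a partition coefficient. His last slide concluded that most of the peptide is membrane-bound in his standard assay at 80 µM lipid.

That conclusion is premature. Well-fitted leakage data still yield an apparent coefficient, potentially several times what fluorescence gives. How widely this holds is unknown, so he should check directly.

He needs background-subtracted tryptophan spectra under his assay conditions, omitting dye and quencher. Each is split into two log-normal components, one shaped like a known peptide solution in buffer. Scaling that solution's concentration by the component's relative amplitude gives unbound peptide, and the remainder is bound. Other peptide or lipid concentrations need further measurements, as the coefficient can swing either way.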